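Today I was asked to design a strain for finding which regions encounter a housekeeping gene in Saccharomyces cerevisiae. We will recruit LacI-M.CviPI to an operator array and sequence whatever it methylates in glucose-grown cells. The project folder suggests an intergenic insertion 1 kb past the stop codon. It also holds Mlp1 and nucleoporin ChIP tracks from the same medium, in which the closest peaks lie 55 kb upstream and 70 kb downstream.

Is there any cost to sitting so near the gene? The case I know about involves nuclear pore attachment. An array within roughly 3 kb of such a site misses most long-range encounters, presumably because it cannot move freely, and shifting it to 7–9 kb helps. But that spacing is measured from the anchor, and these tracks show none for tens of kilobases either way. Being next to a gene does not by itself create the problem. An offset would only take the enzyme away from the DNA we care about.

I will therefore use the suggested site, after the ordinary check that it interrupts no annotated feature. The construct gets 256 LacO repeats, and a sister strain gets the enzyme alone. I need a small inducer titration to find the best local contrast between them, followed by about two hours of labeling in replicate cultures. Contacts will be scored as significant gains over the sister strain, one nucleosome-depleted region at a time. I can order the integration primers this afternoon.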